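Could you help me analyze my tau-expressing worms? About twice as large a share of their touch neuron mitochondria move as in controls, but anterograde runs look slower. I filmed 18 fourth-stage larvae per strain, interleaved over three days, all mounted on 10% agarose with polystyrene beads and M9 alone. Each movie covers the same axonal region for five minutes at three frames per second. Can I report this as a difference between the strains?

Yes, provided it holds up in the ordinary per-animal analysis. More movers with slower anterograde runs would make me suspicious if one group had received levamisole and the other had not, because that drug can produce the same pattern. Both your strains were held by beads in buffer alone, so that explanation does not apply. Go ahead with the movies you have.

1. Code the filenames so that you score without knowing the strain, and make a kymograph of the same length of axon from each movie.

2. Apply one definition of movement throughout. At your frame rate, at least 0.6 μm over five frames is workable. As usual, confirm that stationary mitochondria wobble by less than this and that faint ones show up equally well in both strains.

3. Calculate each worm's moving fraction as its movers divided by all its mitochondria. Average its anterograde and retrograde speeds separately.

4. Obtain flux in each direction by multiplying the number of movers by 100 and dividing by the product of hours recorded and micrometers observed. Your movies last one twelfth of an hour. The result is per hour per 100 μm.

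5. Run an analysis of variance for each measure, with strain as the factor and day as a block, and correct for the multiple outcomes. Your sample size is 18 per strain, because mitochondria within a worm are not independent.

6. Plot every animal and give each difference with its confidence interval. Flux tends to be noisy, so a wide interval there would leave that question open.

If the intervals support your impression, report that the tau strain has a higher moving fraction and a lower anterograde speed. Keep those as two findings, and describe the bead mounting in your methods.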